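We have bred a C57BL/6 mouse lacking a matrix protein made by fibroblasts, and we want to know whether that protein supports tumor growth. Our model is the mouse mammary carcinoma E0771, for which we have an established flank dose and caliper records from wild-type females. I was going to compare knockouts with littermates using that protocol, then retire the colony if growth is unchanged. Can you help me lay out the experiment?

Do not retire the colony on a flank result alone. The tissue around an implant can determine whether a host difference affects its size. With the human line MDA-MB-231, losing host integrin α11 can slow fat pad tumors without detectably changing subcutaneous ones. Yet differences among Rag1-null strains can show up with that line only subcutaneously. The evidence is sparse and may not carry over to E0771, so examine both locations.

1. Pilot the flank and fourth mammary fat pad. Find one dose that engrafts at both, starting from your established dose, and estimate the variance of log volume. Size the main experiment to detect an interaction, which usually takes more mice than a simple comparison.
2. Randomize age-matched females within each genotype to one site, creating four groups. This is the step that matters most.
3. Use the same cell preparation and injection volume throughout. Avoid Matrigel if possible, since supplied matrix might conceal the loss of a host matrix protein.
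4. Measure blind to genotype for up to four weeks, calculating volume as length × width²/2. Use the pilot to choose a comparison day before ulceration or necrosis, and follow your humane endpoints.
5. Model log volume against genotype, site, time and their interactions, with mouse as a random effect. Test genotype by site directly, because significance at just one site does not prove that the effects differ.
6. Report the knockout-to-control ratio and confidence interval at each site. If you have a host condition known to alter E0771 growth, include it to check the assay's sensitivity.

Should the flank ratio lie tightly around one, write that the deletion has little effect on flank tumor size at that dose and time. Look at the fat pad estimate before deciding the colony's future.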